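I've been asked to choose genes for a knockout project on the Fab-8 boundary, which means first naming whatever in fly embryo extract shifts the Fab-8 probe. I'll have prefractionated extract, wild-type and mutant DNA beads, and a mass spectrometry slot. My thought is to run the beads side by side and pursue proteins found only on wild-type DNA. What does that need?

Mutant beads can catch some factor, so I could subtract my answer and knock out background genes. Moving each supernatant to fresh, opposite beads would deplete the control of factor. If sticky proteins stay on the first beads, I might get a shorter list too.

One pass could serve equally well, so I'll pilot both rounds with equal bead volumes, checking all four eluates by gel shift and silver stain. I'll scale up crossing only if background or control activity drops with most wild-type activity intact. Then I'll subtract, rank by spectral count, and test the leaders singly and together before choosing genes.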